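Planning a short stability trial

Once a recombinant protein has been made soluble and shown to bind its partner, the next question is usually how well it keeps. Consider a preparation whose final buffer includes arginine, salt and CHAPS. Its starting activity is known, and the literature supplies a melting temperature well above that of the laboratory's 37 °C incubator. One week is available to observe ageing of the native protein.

Choose the incubation temperature from a melting curve recorded in the finished formulation. Collect tryptophan spectra between 20 and 95 °C, including a control without detergent. On a plot of barycentric mean wavelength, locate the first transition and call its steepest point Tm. Work below the start of that transition, usually 10–12 °C under Tm.

A literature value can mislead because a detergent that aids solubility may also favour the unfolded state. The wild-type SARS-CoV-2 receptor-binding domain, carried on a trimeric scaffold, has a detergent-free Tm of about 49 °C, yet is half unfolded at about 37 °C in 0.75% CHAPS. Its appropriate hold is near 25 °C. Differences in pH or salt may explain part of this gap. Nor do laboratories find a uniform effect, as CHAPS can even raise a protein's Tm. Every new pairing needs its own scan.

During the trial, assay binding on days 0, 1, 3 and 7 against material stored at −70 °C. Rapid loss suggests excessive warmth. Aggregation is an unreliable guide, since it can lag weeks behind.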